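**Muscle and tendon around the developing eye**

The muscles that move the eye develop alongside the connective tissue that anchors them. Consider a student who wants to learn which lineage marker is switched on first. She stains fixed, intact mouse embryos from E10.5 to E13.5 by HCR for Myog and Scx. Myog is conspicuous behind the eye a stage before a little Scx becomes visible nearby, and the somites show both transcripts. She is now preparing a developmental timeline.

The timeline should be built from fresh-frozen sections. In a fixed whole mount, the weaker of two facial transcripts may remain invisible after it has switched on, creating an apparent sequence. Positive somites show only that the reagents work, and an orbit that stays dark with additional probe is still an unproven negative.

Embed staged heads in OCT without fixation and freeze them on dry ice. Cut a complete 12–20 µm series through the orbit, then fix the slides in cold 4% paraformaldehyde for about 15 minutes. After an ethanol series, a PBS rinse, and prehybridization, apply both HCR probe sets at 4–16 nM, giving Scx the channel with least autofluorescence.

Reexamine all apparently negative ages and continue backward until sections lack signal. A positive call must exceed no-probe background in consecutive sections and several embryos. Simultaneous detection leaves the order open, and tendon identity requires position and further markers.

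Evidence for the discrepancy is limited to the jaw, and its cause is unproven. Processing littermates both ways will reveal its extent around the eye.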